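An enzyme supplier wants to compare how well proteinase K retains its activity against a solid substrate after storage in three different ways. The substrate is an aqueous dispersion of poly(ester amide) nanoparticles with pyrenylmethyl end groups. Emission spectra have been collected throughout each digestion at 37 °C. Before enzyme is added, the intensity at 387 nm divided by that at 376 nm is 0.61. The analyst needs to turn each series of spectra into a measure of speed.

The starting value of 0.61 is already water-like, so there is no nonpolar signal to lose, and the usual falling-ratio model fails.

Each spectrum sums light from labels in different surroundings. For population i, let rᵢ be its band ratio and wᵢ its share of the 376 nm intensity. Then R = I(387)/I(376) = Σwᵢrᵢ.

Initially, only intact particles contribute, giving R(0) ≈ 0.61. Because the shares sum to one, ΔR = R(t) − R(0) = Σwᵢ[rᵢ − R(0)]. Cleavage creates populations with higher ratios, raising R to about 0.67–0.69. If fragments subsequently enter lower-ratio surroundings, R partly falls back. Aggregation is a possible but unproven cause.

One value can therefore occur twice, and because the weights describe light rather than mass, R cannot give percent degraded. However, speeding up the same sequence brings its maximum forward.

So plot ΔR against enzyme-free controls and rank the stored enzymes by time to the peak, with earlier meaning more active. The peak precedes complete digestion. Verify the direction for this substrate using 2 mM NaOH for 24 hours at 37 °C.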